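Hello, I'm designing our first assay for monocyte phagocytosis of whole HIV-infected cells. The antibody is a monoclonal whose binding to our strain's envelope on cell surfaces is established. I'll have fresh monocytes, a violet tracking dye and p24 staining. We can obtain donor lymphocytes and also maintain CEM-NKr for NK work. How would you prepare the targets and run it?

Antibody recognition is what most people would question, but yours is known to bind this envelope on cells.

You still have to pick something that one cell can fit inside another. Anything too large may be bound, or even killed, without ever being internalized. CEM-NKr cells outsize monocytes, so reusing them risks a background reading that you would blame on the antibody.

Start with primary CD4+ T cells. They can be taken up where infected CEM-NKr cells give no measurable signal, probably because they are smaller. This hasn't held in every lab, so compare the two yourself before relying on the line.

Isolate by negative selection, activate with phytohemagglutinin for 48 hours, and harvest three to four days after infection, at 10–40% p24-positive. Coat 30,000 cells with 0.05–1 µg/mL antibody for 30 minutes, then add 90,000 labeled monocytes for three hours. Stain surface CD3 before permeabilizing, count p24-positive monocytes lacking it, and subtract the isotype control.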